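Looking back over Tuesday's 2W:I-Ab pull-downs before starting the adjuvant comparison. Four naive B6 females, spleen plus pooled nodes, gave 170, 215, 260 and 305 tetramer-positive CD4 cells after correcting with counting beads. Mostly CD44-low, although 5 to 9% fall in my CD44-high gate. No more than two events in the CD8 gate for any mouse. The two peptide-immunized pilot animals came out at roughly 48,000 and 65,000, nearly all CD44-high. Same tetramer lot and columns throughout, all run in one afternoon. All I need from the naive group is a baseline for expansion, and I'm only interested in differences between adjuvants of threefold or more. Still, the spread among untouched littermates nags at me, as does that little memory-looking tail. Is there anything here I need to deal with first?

No, these look like good pull-downs, and you can start the comparison. Counts of 170 to 305 fit the usual few hundred 2W-specific cells in a naive B6 mouse. A spread of less than twofold is ordinary even among littermates, because each generates its own T cell repertoire, and dissection and column recovery add variation.

The CD44-high tail is also unremarkable. It amounts to roughly 10 to 25 cells per mouse, and unimmunized animals normally have a few memory-phenotype cells, with the exact percentage sensitive to gate placement. Your nearly empty CD8 gate argues against meaningful nonspecific staining.

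Use the geometric mean, about 230 cells, as your baseline. The pilots then represent roughly 200-fold and 280-fold expansion. Since every adjuvant group shares that denominator, the naive spread cancels out when you compare them.

What matters for detecting a threefold difference is variation among immunized mice, which two pilots can't estimate well. Five or six per group is a sensible starting point, analyzed as log-transformed total counts. Keep the peptide dose, route, harvest day and tetramer lot fixed, and spread each adjuvant across cages and processing days so that a poor recovery day can't pass for an adjuvant effect.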